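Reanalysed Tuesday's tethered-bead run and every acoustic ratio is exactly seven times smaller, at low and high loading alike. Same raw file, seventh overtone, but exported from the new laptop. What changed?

Almost certainly, the new laptop exports the raw frequency shift, while the old one divided it by the overtone number. Dissipation is unaffected, so ΔD/Δf at the seventh overtone comes out exactly seven times smaller at every loading.

To confirm, compare one time point in both exports. The new Δf should be seven times larger, with identical ΔD. Then either turn on overtone normalisation and export again, or multiply the new ratios by seven.

Your data are fine. Both conventions are used for acoustic ratios, so label the column Δf or Δf/n and check which applies before comparing with published values or calculating Sauerbrey masses.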